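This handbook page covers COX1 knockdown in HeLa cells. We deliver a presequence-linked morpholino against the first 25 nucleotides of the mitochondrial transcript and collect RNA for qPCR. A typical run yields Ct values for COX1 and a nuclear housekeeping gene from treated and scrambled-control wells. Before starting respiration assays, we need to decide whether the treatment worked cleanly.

Although morpholinos do not cut RNA, this one can lower COX1 mRNA quickly and steeply in cells. Requiring unchanged RNA, as seen in isolated mitochondria, could therefore reject a good knockdown.

1. Label new mitochondrial proteins under emetine. COX1 synthesis should drop within three hours, whereas existing protein takes days to decline.
2. Collect RNA at 6, 24 and 48 hours, because untargeted transcripts can dip by 72.
3. Calculate 2^(−ΔΔCt) against the nuclear gene and several other mitochondrial mRNAs, and check mitochondrial DNA. Loss against both references with stable DNA indicates selective depletion.
4. Include a morpholino binding about 200 nucleotides in. It should spare synthesis and mRNA, separating binding from blocking as a scrambled control cannot.
5. Test thiamphenicol alone and with the blocker, measuring synthesis and mRNA. Loss with the drug alone supports impaired translation as the cause. Its absence does not prove an artifact, because labs inexplicably differ on whether ribosome inhibitors lower, raise or spare this mRNA.
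6. Repeat these checks for each cell line and target, since the evidence comes from one line and other silenced transcripts may stay level.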